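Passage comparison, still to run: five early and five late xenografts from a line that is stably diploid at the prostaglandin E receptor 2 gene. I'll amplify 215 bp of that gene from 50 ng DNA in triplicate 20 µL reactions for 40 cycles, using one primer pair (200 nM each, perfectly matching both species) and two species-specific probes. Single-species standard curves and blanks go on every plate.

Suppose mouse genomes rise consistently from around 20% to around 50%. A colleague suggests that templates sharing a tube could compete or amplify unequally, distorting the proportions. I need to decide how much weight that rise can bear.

The obvious reading is that late passages contain more host cells. With the human line diploid at this locus, copy fractions approximate nucleated cell fractions, so the mouse-to-human ratio would have risen from 1:4 to 1:1. That is fourfold, or about two cycles of relative shift, well beyond normal triplicate scatter.

To undo this, competition or unequal amplification would have to act very differently in early and late samples.

Competition matters mainly when one template is so abundant that it exhausts reagents before the other crosses threshold. Here, 50 ng supplies roughly 15,000 copies, with about 3,000 from mouse even at 20%. Both targets should cross threshold within about two cycles of each other, while the roughly 2 × 10^12 molecules of each primer are still in large excess. A 100:1 mixture would be more vulnerable, but mine are nowhere near that.

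Unequal efficiency should be slight, because the primers match both species perfectly and the products are the same length. Each species' standard curve accounts for its own efficiency. Any leftover constant bias would multiply early and late ratios alike, nudging the percentages while preserving the fourfold change.

The obvious reading holds, and I can run the comparison as planned. A consistent rise across five tumours per group would be good evidence that the host share increases with passage, from about one nucleated cell in five to about one in two.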